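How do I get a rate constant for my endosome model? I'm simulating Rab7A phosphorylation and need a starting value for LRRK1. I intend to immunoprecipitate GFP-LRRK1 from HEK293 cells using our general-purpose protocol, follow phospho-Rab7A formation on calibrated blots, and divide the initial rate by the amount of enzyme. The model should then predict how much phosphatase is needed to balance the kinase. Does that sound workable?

Those bands are made by enzyme that has been through your lysis and washes, so the rate reflects its treatment. Many general protocols use 1% Triton X-100, which gives less active GFP-LRRK1 than CHAPS or digitonin without appreciably changing yield. Your constant would come out low, and so would the predicted phosphatase requirement.

Use 0.3% CHAPS for lysis and omit Triton everywhere. This brings activity nearer that of recombinant LRRK1, though not necessarily level with it. Assay recombinant enzyme alongside as a benchmark, and start your model from the CHAPS rate.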